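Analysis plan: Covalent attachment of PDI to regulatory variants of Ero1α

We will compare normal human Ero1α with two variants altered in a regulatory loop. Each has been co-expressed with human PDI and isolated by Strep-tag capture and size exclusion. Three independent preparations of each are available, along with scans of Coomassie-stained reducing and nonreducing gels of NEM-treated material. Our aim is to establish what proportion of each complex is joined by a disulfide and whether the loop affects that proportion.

Every complex will be remade with PDI C400A and analyzed beside its wild-type PDI counterpart. This removes the resolving cysteine, which can survive NEM treatment and destroy most of the intermolecular bond as the proteins unfold. It is presumed to be buried, although that inference lacks structural confirmation. Because extra NEM or time does not prevent the loss, agreement among blocking conditions will not count as validation.

Association will be measured as the PDI to Ero1α molar ratio in reducing lanes. For linkage, samples will receive 20 mM NEM (10 minutes, room temperature) and then nonreducing SDS buffer (5 minutes, 95°C). We will divide nonreduced by reduced Ero1α monomer intensity at matched loading and subtract the quotient from one. C400A results will be accepted only where the linked band runs level with its counterpart.

Each variant will be tabulated with its molar ratio, its wild-type PDI value labeled as a lower bound, and its C400A value, which may include stabilized transient bonds. Low linkage despite equimolar association and high C400A linkage will be interpreted as probable cleavage during handling. We will not claim a loop effect from differences between lower bounds alone.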